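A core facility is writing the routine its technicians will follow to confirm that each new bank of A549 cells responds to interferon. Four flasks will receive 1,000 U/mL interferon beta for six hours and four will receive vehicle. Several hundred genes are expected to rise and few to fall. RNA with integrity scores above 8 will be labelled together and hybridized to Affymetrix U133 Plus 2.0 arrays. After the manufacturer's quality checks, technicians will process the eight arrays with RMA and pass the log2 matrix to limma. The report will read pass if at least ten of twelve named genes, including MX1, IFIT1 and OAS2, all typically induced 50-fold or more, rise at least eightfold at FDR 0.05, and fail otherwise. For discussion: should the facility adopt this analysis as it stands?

The main question is whether a one-sided response undermines RMA, whose quantile normalization forces every array to share one intensity distribution. That can distort results when much of the transcriptome moves in one direction. Here, several hundred genes occupy a small percentage of an array with roughly 54,000 probe sets. Some compression of the strongest signals and a slight apparent fall in unchanged genes are possible, but the report depends only on very large increases.

RMA background handling and probe saturation also compress fold changes. However, a 50-fold induction is about 5.6 log2 units and the threshold is 3, so nearly half the log response would have to vanish before a gene missed. That would have to happen to three of the twelve genes to fail a good bank. The same allowance covers an occasional weak probe set or high baseline, and six hours at 1,000 U/mL is a strong, well-timed stimulus for these genes.

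Statistical power is no obstacle either. Four flasks per arm with limma's moderated variances should detect eightfold changes easily, even after correction across the array. The flasks represent only one bank, but that bank is exactly what is being judged. Degradation and batch effects are addressed by the integrity threshold, joint labelling and array quality checks. Nor is there a plausible route by which normalization could give an unresponsive bank eightfold increases in ten prespecified interferon targets. A modest loss of sensitivity could pass at this dose, but the stated purpose is to confirm a response.

The facility can adopt the analysis as it stands, with high confidence that it will distinguish responsive banks from unresponsive ones.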